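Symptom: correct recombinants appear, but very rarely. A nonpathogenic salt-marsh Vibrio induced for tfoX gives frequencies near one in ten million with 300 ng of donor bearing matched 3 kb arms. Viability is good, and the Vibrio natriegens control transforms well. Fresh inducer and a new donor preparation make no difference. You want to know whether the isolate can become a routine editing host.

Possible cause: the cells make too little QstR, which comEA, comEC and comM need alongside TfoX. Knocking out the Dns nuclease would not supply it.

Remedy: first swap in a plasmid with qstR downstream of tfoX. Measure transformants per viable cell in replicate, beside tfoX-only and empty-vector cultures. A 100-fold improvement is possible, though its generality is unknown. If yields stay poor and a LuxR-responsive reporter remains dim at high density, try deleting luxO, then recheck growth. Do not expect co-expression to help efficient or completely negative strains.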